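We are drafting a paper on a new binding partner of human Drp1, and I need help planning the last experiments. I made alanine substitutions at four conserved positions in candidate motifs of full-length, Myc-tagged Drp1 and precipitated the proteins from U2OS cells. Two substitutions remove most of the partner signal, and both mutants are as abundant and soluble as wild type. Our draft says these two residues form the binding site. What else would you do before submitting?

Hold that claim until you have tested the mutations with Drp1's inhibitory site, S637, made unphosphorylatable. A substitution can raise phosphorylation at a distant inhibitory site and suppress binding while leaving the protein abundant and soluble. Whether your mutants do this needs checking.

1. Locate S637 in your clone, because its number varies among splice isoforms.
2. Add S637A to wild type and to all four mutants, giving ten constructs in total.
3. Precipitate them in parallel and detect Myc, partner and phospho-S637. The S637A lanes control for antibody specificity.
4. Normalise partner and phosphorylation to precipitated Myc. Use wild type as the baseline for singles and S637A for doubles, as S637A alone may alter binding.
5. Examine another partner, such as MiD49, for selectivity, and assess mitochondrial fission separately from binding.

Where phosphorylation climbs and S637A rescues binding, describe the residue as probably regulatory. A partial rescue leaves a contact role possible too. Propose a contact where binding fails on both backgrounds and you have ruled out misfolding.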